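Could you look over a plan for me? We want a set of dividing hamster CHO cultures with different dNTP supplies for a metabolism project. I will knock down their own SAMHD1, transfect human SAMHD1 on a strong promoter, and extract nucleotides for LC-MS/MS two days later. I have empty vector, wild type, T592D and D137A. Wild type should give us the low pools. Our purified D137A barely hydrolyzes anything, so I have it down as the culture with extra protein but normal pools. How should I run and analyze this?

A SAMHD1 regulatory mutant that looks inactive after purification can still lower dNTPs when it is overexpressed in cells. D137A damages an allosteric site and leaves the catalytic site in place, so your "normal" culture may be partly depleted. Plentiful protein, cellular GTP or leftover native subunits might make up for weak activation, although these explanations are untested. None would mend a broken active site.

1. Add the catalytic mutant D207N as your culture with extra protein but normal pools. This is the change that matters most. Check by immunoblot that its expression matches the other constructs.

2. Sort your predictions by type of defect. D207N should sit near empty vector, T592D near wild type, and D137A somewhere between them. You will need a pilot to learn where.

3. For each dNTP, calculate retained depletion as R = (empty vector − mutant) / (empty vector − wild type). Zero means no depletion, and one means as much as wild type. Estimate uncertainty from independent transfections, and compare each mutant with both references. Synthesis and consumption also shape pools, so R is not a fraction of catalytic rate.

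4. If R is above zero, reduce expression toward native levels to see whether abundance is responsible. Repeat in knockout cells to see whether residual hamster protein contributes.

5. Confirm that D207N gives R near zero, and check the ranking with a single-nucleotide incorporation assay.

6. Measure any downstream phenotype in its own assay, since variants with similar pools can behave differently.

The evidence for this ordering comes from a narrow set of conditions in human cells, and results from other labs are mixed. Let your CHO pilot decide how you label the cultures, and check again if you move to lower expression or nondividing cells.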